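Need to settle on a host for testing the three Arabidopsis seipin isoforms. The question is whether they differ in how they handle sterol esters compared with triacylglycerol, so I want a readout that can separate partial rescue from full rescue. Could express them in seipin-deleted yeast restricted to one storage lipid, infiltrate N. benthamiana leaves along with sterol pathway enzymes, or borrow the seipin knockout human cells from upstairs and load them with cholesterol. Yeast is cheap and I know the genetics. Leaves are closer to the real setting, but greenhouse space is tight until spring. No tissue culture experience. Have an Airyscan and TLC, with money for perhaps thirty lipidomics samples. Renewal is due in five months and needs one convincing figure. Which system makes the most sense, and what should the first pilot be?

Go with yeast. It is the only option that gives you droplets of essentially one lipid class, and you can finish in five months. Leaves retain their own seipins and triacylglycerol, and human cells would mean learning tissue culture for another non-plant host.

Use are1Δ are2Δ for triacylglycerol only and dga1Δ lro1Δ for sterol esters only. Delete both SEI1 and LDB16 in each, since they act together as yeast seipin. Express the isoforms from the same centromeric vector and promoter, with the same tag.

The first pilot should establish whether you can resolve partial rescue. Run it at both 30 and 37 °C. At 30 °C the sterol ester strain has so few, small droplets that seipin loss looks mild, whereas warming raises ester content and makes the defect clear. In each background, compare the seipin-intact parent, the deletion with empty vector, and the deletion with human seipin as a foreign-protein control. Grow three transformants for 24 hours to stationary phase in inositol-free selective medium, check viability, stain with 1 µg/ml BODIPY 493/503, and measure droplet number and size distribution in about 200 cells each on the Airyscan. Confirm lipid classes by TLC. Proceed if the gap between parent and deletion is several times the replicate scatter, and otherwise try inducible ARE1 in cells lacking all four acyltransferases.

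For the figure, plot each isoform's percentage rescue in both backgrounds, with a blot to exclude expression differences. Use one temperature throughout, probably 37 °C, since heat also alters membrane lipids and might destabilise a plant isoform. Save lipidomics for three replicates of the parent, deletion and three isoforms in both backgrounds, exactly thirty samples. Yeast esters contain ergosterol and its precursors, so propose leaves as the spring validation.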